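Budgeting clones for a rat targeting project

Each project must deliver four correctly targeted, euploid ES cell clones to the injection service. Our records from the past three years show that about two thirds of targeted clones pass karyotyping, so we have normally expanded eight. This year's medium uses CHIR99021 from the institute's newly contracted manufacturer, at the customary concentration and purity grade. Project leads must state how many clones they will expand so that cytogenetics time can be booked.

1. Measure euploidy afresh before booking. The historical pass rate belongs to the previous inhibitor, and another source can double aneuploidy or worse within roughly three passages in normal-looking cultures. Evidence on how commonly this happens is sparse.
2. Keep project cells out of the new medium. Split one karyotyped vial between the two inhibitors for at least three 48-hour passages, so that only the source differs.
3. Score about 55 G-banded metaphases each, blind, because twenty reveal only gross changes.
4. Calculate p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], using euploid fractions p and metaphase counts n. Accept the product only if it meets the injection threshold and this interval excludes an unacceptable drop. Score more if uncertain, and use the former source and unexposed cells if it fails.
5. Budget 8 × p_old/p_new clones for an accepted product, rounding up and keeping at least eight. This assumes clone yield follows bulk euploidy. A product that halved euploidy would demand sixteen, which is a reason to reject it.
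6. Karyotype clones before injection and log supplier and lot, so that future budgets use the appropriate records.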